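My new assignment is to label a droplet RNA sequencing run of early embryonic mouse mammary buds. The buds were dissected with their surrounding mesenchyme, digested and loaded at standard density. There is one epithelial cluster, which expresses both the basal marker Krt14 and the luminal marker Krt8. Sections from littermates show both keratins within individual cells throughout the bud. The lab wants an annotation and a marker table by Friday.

The standard workflow filters doublets at the loading-based rate and labels what remains, and its weakness is that it overlooks neighbors that never came apart. In an adult epithelium, these can raise estimated doublet rates to something like 30% despite sorting. If this were an adult gland with a mixed cluster between two adjacent cell types, I would average those parents' profiles and test the cluster against that mixture before naming it.

Could attachment be creating this co-expression? It would require cells with only the basal marker joined to cells with only the luminal marker. The sections show both keratins inside individual cells throughout the bud, in tissue that was never digested. There are no two separate parent populations to stick together, and co-expression is expected at this stage. I can read the cluster at face value and use the standard workflow.

I will begin by removing empty droplets and barcodes with few genes or a high mitochondrial fraction, choosing cutoffs from this run's distributions. I will make my normal check for ambient RNA and run routine doublet detection, starting from the rate for our loading. Individual flagged barcodes can go, but carrying both keratins will not count against any cell.

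After that I will normalize, select variable genes, compute principal components and recluster. I will score cell cycle, since embryonic tissue contains dividing cells and I do not want to mistake a phase for a cell type. For the marker table, I will compare each cluster with the rest and report fold changes alongside the fraction of cells expressing each gene.

The label will be embryonic mammary epithelium co-expressing basal and luminal markers, with the staining cited as support. Expression alone does not tell me what each cell will become, so I will leave claims about fate to lineage tracing. Nothing here should delay Friday's table.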